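Have you ever wondered how a blocked channel could keep a cell's calcium pulsing? Pore mutants of ORAI calcium channels can flatten the standard entry assay, yet oscillations continue that deleting the channels would stop. An undetected trickle probably keeps refilling the cell's stores. I mention it because a flow too small to notice can matter greatly when it has somewhere to collect.

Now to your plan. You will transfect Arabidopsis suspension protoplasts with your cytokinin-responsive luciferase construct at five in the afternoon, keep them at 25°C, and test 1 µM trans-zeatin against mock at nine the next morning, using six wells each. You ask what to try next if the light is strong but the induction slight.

I would look at the sixteen hours during which you assume that nothing is happening. Systems that are nominally shut often seep, and a long wait adds the seepage up. Your promoter without hormone resembles the blocked channel, and the pool of luciferase is probably your store. By morning, fresh synthesis would be a small addition to an already bright well, and you might discard a sound construct. The channel researchers need a complete block, but you can simply measure sooner.

In these protoplasts, a night's rest raises the background enough to obscure most of the response, although their own target genes still respond well. So transfect in the morning. Six hours after the washes, split the cells, add 200 µM D-luciferin and read every 5 minutes for an hour. Then add zeatin or mock and resume at once. Accept a dimmer plate, and judge it by how cleanly the two sets of curves separate.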